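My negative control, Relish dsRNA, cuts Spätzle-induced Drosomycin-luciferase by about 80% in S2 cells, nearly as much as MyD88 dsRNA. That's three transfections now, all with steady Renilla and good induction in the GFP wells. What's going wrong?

Probably nothing is wrong with the assay. In S2 cells, Spätzle-induced Drosomycin reporter activity can need Relish as well as Dorsal, even when upstream Imd components are dispensable, so Relish is not a valid negative control. I'd use GFP dsRNA as the negative control and test Imd involvement further upstream. The Relish requirement may not hold in every S2 stock, so confirm it in yours.

There are three explanations worth considering, likeliest first.

1. Relish really contributes to Toll-driven Drosomycin expression in your cells, perhaps by cooperating with Dorsal at the promoter. A second, non-overlapping Relish dsRNA should reproduce the drop, while imd and PGRP-LC dsRNAs largely spare the induction. If so, use one of those as your specificity control.

2. The dsRNA has an off-target effect or is contaminated with MyD88 dsRNA. In that case, the second dsRNA will deplete Relish but spare the response. Sequence the original template, check it for matches of 19 nucleotides or more to other genes, and replace it with one outside the Rel homology domain.

3. Imd signalling is boosting the response, through basal activity or peptidoglycan in a reagent. The pathways synergise, so losing either can remove most of the signal. Here imd knockdown will also cut the response. Check whether your Spätzle and mock preparations induce Diptericin over untreated cells, and if they do, remake them with fresh reagents.

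One plate should separate these. Run GFP, MyD88, both Relish dsRNAs, imd and PGRP-LC in triplicate, each with and without Spätzle, after three to four days of knockdown. Include parallel wells given heat-killed E. coli and read Attacin-luciferase or Diptericin mRNA, since a lack of effect only counts if the knockdown demonstrably blocks Imd.

Before setting up, look at any unstimulated Relish wells from your three runs. If the baseline also fell by about 80%, fold induction is intact, and Relish is setting overall promoter activity.

If the result is still ambiguous, measure endogenous Drosomycin by qPCR against RpL32. Should that ignore Relish knockdown, the dependence is peculiar to your reporter, and qPCR is the better readout.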